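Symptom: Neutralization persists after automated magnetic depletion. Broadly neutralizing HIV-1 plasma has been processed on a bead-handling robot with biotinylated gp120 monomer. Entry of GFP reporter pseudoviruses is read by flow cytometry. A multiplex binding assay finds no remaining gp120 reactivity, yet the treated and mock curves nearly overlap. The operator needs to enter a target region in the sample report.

Explanation: The robot may have worked perfectly. Loss of binding signal confirms removal only of antibodies that recognize the bead protein. As many as half of broad plasmas that depend on the N332 supersite can keep most of their activity, possibly through trimer preference or glycan differences. Entering "not N332" is therefore premature.

Action: Confirm that the program ran three or four cycles, separately with gp120 from several neutralized strains. Mock ID50 divided by treated ID50 indicates depletion when it exceeds two.

Regardless of that ratio, run the deciding test. Titrate untreated plasma on parental reporters and on matched versions lacking one or two supersite glycans. Single changes alone can miss antibodies that use an adjacent glycan. Record N332 dependence if titers fall consistently in at least four Env backgrounds, ideally from several subtypes. Test apex mutants in the same run, and pursue the interface and membrane-proximal region if activity is still unexplained.

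Local check: Some laboratories see this behavior and others do not. Log depletion beside knockout sensitivity for every sample to learn how common it is on your platform.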